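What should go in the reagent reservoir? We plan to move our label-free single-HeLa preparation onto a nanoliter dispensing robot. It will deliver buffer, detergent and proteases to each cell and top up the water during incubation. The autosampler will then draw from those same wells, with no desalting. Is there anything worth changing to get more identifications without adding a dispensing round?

The customary mix skips reduction, which leaves disulfide-bonded peptides invisible to standard searches. In manual single-HeLa digests, dithiothreitol (DTT) alone reveals cysteine peptides and yields around a fifth more precursors overall. That gain isn't established for robots, and labs get differing results, so compare precursor and protein counts from your own mix with and without it. Acidify after digestion, chill, and inject directly. Switch off fixed carbamidomethylation, because your cysteines will be unmodified. For your default program, load the reservoir with mix containing 250 µM DTT and no alkylating agent.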